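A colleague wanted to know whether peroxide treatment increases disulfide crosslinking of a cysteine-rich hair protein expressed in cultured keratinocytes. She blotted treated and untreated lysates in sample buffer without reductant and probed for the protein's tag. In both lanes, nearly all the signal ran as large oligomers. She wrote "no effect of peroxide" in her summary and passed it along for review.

Her blot cannot support that conclusion. A subunit stays in an oligomer whether one disulfide holds it or several, so extra crosslinks may be invisible. Complete reduction would also erase any difference. She needs partial reduction, which should release lightly attached subunits first.

She should make fresh, reductant-free lysates with N-ethylmaleimide to block free thiols. If both remain oligomeric, she should split each into SDS buffer with 0, 1, 4, 10 and 30% final β-mercaptoethanol. This range is an untested starting point, but the upper doses matter, because a normally "fully reducing" 4% may only partly reduce such a protein. Protein concentration, exposure time and heating must match.

Treated and untreated samples belong side by side at each dose. After transferring the whole gel, including the wells, she can calculate oligomer/(monomer + dimer + oligomer). She should then fix a dose where untreated cells show both monomer and oligomer, and repeat with independent cultures. A consistently higher fraction after peroxide would show greater resistance to reductant, which is indirect evidence of more crosslinking.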